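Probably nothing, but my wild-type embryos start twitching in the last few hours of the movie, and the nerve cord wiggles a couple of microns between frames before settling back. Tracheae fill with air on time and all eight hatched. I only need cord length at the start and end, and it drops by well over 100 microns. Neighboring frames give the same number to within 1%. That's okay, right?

Yes, that's fine. Late embryos normally twitch as their muscles and motor circuits become active, and the cord gets tugged along with the body wall. Timely tracheal filling and eight out of eight hatching are good evidence that the imaging was gentle enough. A wiggle of a couple of microns is negligible against a shortening of over 100 microns, and your neighboring frames already show that it isn't affecting the measurement.

Take the final length from a sharp frame in which the cord has settled, using the same landmarks as at the start and the same developmental endpoint for each embryo. Tracheal filling makes a convenient one. If that frame happens to catch a twitch, just use the next.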